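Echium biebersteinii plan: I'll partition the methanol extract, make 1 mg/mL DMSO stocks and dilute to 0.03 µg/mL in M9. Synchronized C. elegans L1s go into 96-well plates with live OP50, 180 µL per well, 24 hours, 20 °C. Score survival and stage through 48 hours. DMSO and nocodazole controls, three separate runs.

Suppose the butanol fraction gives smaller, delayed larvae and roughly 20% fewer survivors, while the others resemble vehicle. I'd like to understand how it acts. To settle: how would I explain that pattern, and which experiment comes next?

Small, delayed larvae make me think of underfeeding, so I first wonder whether the butanol fraction suppresses the OP50. But 0.03 µg/mL is only 5.4 ng of material per well, and crude plant fractions usually need roughly tens to hundreds of µg/mL to inhibit E. coli. The bacteria also barely grow in M9 buffer without a carbon source, so the worms mainly eat the ration supplied. Since L1s survive days without food, even a shortage would explain the deaths poorly. I can set that aside.

Could the solvents be responsible? The final DMSO is 0.003% and is shared by the inactive fractions. Even if the entire residue were butanol, it would amount to about 0.4 µM, far too little to matter.

That leaves me asking what partitions into butanol. I would expect glycosides, phenolics and, in an Echium, pyrrolizidine alkaloid N-oxides. Those alkaloids are candidates, but they need reduction and metabolic activation to damage DNA and proteins. A compound of about 400 Da would also reach only 75 nM if it made up the whole fraction, so whatever is active must be potent. Resemblance to nocodazole wouldn't identify a microtubule target, because many stresses slow larval growth.

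I would read the pattern as direct toxicity from one or more fairly polar constituents, slowing development and killing the most susceptible larvae, with the target still unknown. Next I would run a butanol fraction dose series, roughly 0.003 to 30 µg/mL with matched DMSO, measuring survival, length and stage and following survivors after washout. That separates reversible delay from lasting arrest and gives a working dose. I would then subfractionate, use LC-MS to see which compounds follow the activity, and test the active material in DNA damage and stress response assays.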